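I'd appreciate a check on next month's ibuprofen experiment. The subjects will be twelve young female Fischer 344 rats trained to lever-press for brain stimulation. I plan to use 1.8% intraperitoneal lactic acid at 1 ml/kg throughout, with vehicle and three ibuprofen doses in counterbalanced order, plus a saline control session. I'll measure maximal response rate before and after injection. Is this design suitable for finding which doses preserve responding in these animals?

Yes, use the one concentration as planned. Trouble arises when an analgesic study puts both sexes of this strain on the same acid: 1.8% lowers maximal rate in females but not males, and the 5.4% that works in males may depress females for weeks. All your rats are female, so there is nothing to match between sexes, and 1.8% is the appropriate choice. Results differ between labs, but comparing your saline session with vehicle plus acid already checks the drop in your animals.

Train until performance is steady, for instance until maximal rate and half-maximal frequency remain within 15% of their means over five sessions. Run the treatments on separate days, with each rat back at her original baseline beforehand. For a positive control, give ketoprofen at 3 mg/kg subcutaneously 30 minutes before acid.

Express each post-injection rate as a percentage of that day's baseline. Then use a repeated-measures analysis to compare each ibuprofen dose with vehicle, and report the doses that preserve responding in females at 1.8%.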